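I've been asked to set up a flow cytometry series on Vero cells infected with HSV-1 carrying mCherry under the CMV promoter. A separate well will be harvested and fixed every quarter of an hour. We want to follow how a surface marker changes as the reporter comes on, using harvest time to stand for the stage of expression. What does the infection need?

Most people would cold-bind at MOI 5 and release at 37°C. But reporter onset then straggles across three hours or more, so each tube would hold several stages. Changing instruments doesn't alter that.

My strongest lever is a fast shift to 39°C, held throughout, after an hour at 4°C. It compresses onset while hardly moving the median. MOI 20 helps more modestly. I'd have to verify any benefit for native genes, but it's established for this promoter in these cells. I'll use both, with equally heated mocks at every harvest.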